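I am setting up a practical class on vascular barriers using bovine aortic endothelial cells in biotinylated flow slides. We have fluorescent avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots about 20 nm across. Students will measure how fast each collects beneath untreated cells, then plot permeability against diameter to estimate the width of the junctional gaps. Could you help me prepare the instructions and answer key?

Use only the two proteins for the junction exercise, and have students treat the dots separately. A curve of permeability against diameter makes sense only for probes passing through the same openings. These dots seem to take a path through the cell body, so including them would distort any estimate of gap width.

In the key, predict that avidin beats the larger protein, while dots may show about quadruple avidin's apparent permeability. That figure comes from rat cells and one coating, so rehearse with your bovine cultures first.

Have students supply each probe at about 0.1 µM in 1% albumin, record its luminal signal, and photograph the substrate after a short flush every two minutes for twenty minutes. They obtain permeability by dividing the accumulation slope by the same segment's luminal signal and multiplying by the channel's volume-to-area ratio.

Finish with 10 nM platelet-activating factor to reveal protein leak sites. Students should contrast those lines and corner spots with any broad dot haze. Include a biotin-free slide to test whether the haze is simply held inside cells.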